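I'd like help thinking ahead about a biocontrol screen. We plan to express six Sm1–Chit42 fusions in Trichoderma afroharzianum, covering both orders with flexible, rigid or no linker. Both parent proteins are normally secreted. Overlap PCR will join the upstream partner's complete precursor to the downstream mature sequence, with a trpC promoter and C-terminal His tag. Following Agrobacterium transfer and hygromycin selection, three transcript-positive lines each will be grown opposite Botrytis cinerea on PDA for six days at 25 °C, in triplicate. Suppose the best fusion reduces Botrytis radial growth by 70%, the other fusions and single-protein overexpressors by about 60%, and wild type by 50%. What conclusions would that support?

Let's start with what the ruler measures. Botrytis stops advancing because of competition, metabolites, lytic enzymes and contact with Trichoderma. Wild type already gives 50% through those routes, so if our added proteins did nothing, we would expect the transformants to sit near 50% too. We have ten extra points to explain for most constructs and twenty for the best.

Could the fusions be trapped inside the cell? If we draw the construct, the upstream precursor supplies a signal peptide, the downstream partner has no second one, and the His tag is at the far end. Both partners normally fold in the secretory pathway, so there is no particular reason to expect a block. Export may vary among designs, but severe retention should pull them towards wild type, and all six exceed it.

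Could something else supply the extra inhibition? An insertion might change growth or metabolite output in one line, but it is unlikely to give the same benefit in three independent lines. Any general effect of transformation is shared with the single-protein overexpressors, and so cannot readily explain 70% against 60%. That gap means Botrytis grows to 30% rather than 40% of its unopposed radius, roughly 5 mm on a 50 mm control, which is readily measurable. Differences in secreted amount could contribute, but that would still be a real advantage of the construct.

Provided its three lines agree, we can conclude that the best fusion construct improves plate antagonism of Botrytis over wild type and either single-protein overexpressor, while the other fusions offer no evident advantage over the single proteins. It is the one to take forward. Claiming greater activity per molecule would need an anti-His blot showing intact secreted fusion and a comparison at matched doses, while disease protection and Sm1's elicitor activity would need plants.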